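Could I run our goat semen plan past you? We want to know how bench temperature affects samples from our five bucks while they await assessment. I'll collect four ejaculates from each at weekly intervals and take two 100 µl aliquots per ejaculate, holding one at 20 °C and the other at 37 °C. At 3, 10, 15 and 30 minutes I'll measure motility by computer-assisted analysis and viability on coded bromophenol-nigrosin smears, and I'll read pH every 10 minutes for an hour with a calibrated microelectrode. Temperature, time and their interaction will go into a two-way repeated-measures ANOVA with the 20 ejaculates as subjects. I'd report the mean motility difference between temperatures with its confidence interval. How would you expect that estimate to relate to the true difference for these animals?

What the analyser sees is sperm movement at the moment of recording, which depends on both the cells' condition and their temperature in the chamber. Could cool sperm simply look sluggish? They could on an unheated slide, but a few microlitres in a thin chamber warm within seconds on the usual 37 °C stage. With the same brief equilibration for both aliquots, little of that effect should remain. Acidification and substrate use during warm holding are part of the effect we want to measure.

Next, our 20 ejaculates come from only five bucks. Could that create a difference? Each ejaculate supplies both temperatures, so its baseline quality cancels, and each buck contributes equally. If holding temperature did nothing, our paired differences would scatter around zero however much the bucks differed. If bucks respond differently to temperature, that affects the interval without shifting the mean. It could make the interval too narrow for goats generally, but we are asking about these five, all of which we sampled. For that target, pooling their differences into the error tends, if anything, to make it conservative.

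We should therefore expect an approximately unbiased estimate of the true difference for these animals, with a reasonable confidence interval based on the 20 paired differences. It describes the average over the 3 to 30 minute readings, so we should also show differences by time if the gap widens.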